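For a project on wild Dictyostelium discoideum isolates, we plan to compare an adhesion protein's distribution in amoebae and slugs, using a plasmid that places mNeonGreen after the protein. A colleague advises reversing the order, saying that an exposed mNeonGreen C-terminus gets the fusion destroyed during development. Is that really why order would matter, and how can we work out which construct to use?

That explanation is only a possibility, and poor expression during development is another. Plasmid fusions ending in mNeonGreen can fade in Ax4 slugs, with results differing among labs, which is reason to check your isolates.

The check follows from what an image contains, whatever the mechanism.

1. Measured intensity I is reporter signal plus background B, so the signal is I − B. Obtain B from untransformed cells at the matching stage.
2. Signal also scales with illumination and detector settings, so hold them fixed.
3. A rough measure of retention is then R = (I_slug − B_slug) / (I_growing − B_growing), using mean intensities over cell-filled areas.
4. Selecting bright cells would exclude any that had faded and inflate R. Therefore, measure about ten whole slugs per isolate, and inspect localization too.

If the signal persists in the right place, keep your design. If it falls away, first try Achilles and, where the protein tolerates it, the reversed fusion in the same vector. Use whichever remains bright and correctly localized in your isolates.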